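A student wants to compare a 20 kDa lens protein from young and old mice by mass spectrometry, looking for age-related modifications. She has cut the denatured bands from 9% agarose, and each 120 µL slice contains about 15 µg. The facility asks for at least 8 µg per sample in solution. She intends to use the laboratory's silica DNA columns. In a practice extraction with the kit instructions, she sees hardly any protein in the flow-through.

**Question 1. Does the clear flow-through mean she will have enough for the analysis?**

No. It suggests that the protein bound, but says nothing about release. Failed elution appears to be the main loss when protein is handled like DNA, possibly because oxidation during melting crosslinks it. She should add about 1% fresh DTT or β-mercaptoethanol before heating. Saving the reductant for the eluent is insufficient, even at 2% DTT. Done properly, the extraction should return around three quarters, which would meet the facility's requirement.

**Question 2. How should she process each slice?**

She adds 1.2 mL of 7.5 M NaI and 480 µL of 3.75 M NaCl, reaching 5 M and 1 M in 1.8 mL. The agarose is then 9% divided by 15, or 0.6%, comfortably below the 0.8% limit. While the mixture is still unheated, she adds 18 mg of DTT. She takes the pH just below 5, a modest aid for proteins smaller than about 25 kDa.

She heats until the gel has just dissolved and spins the solution through in portions. She rinses with absolute ethanol, since water or 70% ethanol would wash her sample away. Finally, she elutes with 0.1% SDS in 20 mM Tris at pH 8, and arranges detergent removal before analysis. A somewhat less efficient alternative is 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5.

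**Question 3. What should she establish before comparing the ages?**

She should measure her own recovery, because the reductant's benefit is not precisely known. Using known loads with and without DTT, she runs equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE alongside input dilutions. Protein in the flow-through calls for more salt or lower pH. Protein absent everywhere points to the column, so she rechecks the reductant and SDS elution. She must also accept that this preparation cannot reveal age-related differences in disulfide bonds.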